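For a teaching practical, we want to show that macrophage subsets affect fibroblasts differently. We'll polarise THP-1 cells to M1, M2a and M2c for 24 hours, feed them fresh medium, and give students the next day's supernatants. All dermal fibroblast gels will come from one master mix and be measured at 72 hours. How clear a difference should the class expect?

**Best answer:** Most people would worry about collagen variation between students, but your single master mix covers that.

The larger issue is that you keep only the tail of an induced response, and short-lived products may be absent by then. Microbiologists can miss a pigment's precursor by testing cultures that are already brown, probably because it has oxidised away.

Your missing products are TNF-α, IL-1β and IL-18. M1 cells release them early, and feeding throws them out. Expect little or no separation, and students concluding that subset doesn't matter.

First-day supernatant alone won't prove your point, since its polarising agents also alter compaction. Measure its secreted factors beforehand, and prepare agent-free recombinant cocktails at those concentrations. In a rehearsal, confirm that returning the agents recreates the first-day supernatant's effect. Then hand out the cocktails in 2.5% serum, and expect less compaction with M1 at 72 hours.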